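Does soil that releases less of its own carbon contain less active decomposers? After sugar is added, soil-derived carbon dioxide can fall while nitrogen release rises, possibly because microbes respire the sugar but still dismantle organic matter for nitrogen. A treatment that changes the supply of the measured element can disconnect the measurement from the process.

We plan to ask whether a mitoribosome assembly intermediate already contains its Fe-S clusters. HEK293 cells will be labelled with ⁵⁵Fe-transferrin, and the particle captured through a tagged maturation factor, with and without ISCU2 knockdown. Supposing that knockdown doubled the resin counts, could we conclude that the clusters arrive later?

Like sugar, the knockdown changes the supply of what is counted. Cells without this core assembly factor behave as if iron-starved and load their mitochondria with iron, which probably aggregates and follows the resin. Doubled counts could therefore conceal complete cluster loss, and would say nothing about when clusters arrive.

ISCU2 depletion can raise counts even for a real cluster. Reports are mixed, so check lysate iron and an unrelated tagged mitochondrial protein under knockdown. Whereas the soil needs a second measurement, this experiment needs a different perturbation. Deplete the ligating subunits for every cluster, confirm similar lysate ⁵⁵Fe per milligram, and blot for bait and partners. Specific counts should fall toward background.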